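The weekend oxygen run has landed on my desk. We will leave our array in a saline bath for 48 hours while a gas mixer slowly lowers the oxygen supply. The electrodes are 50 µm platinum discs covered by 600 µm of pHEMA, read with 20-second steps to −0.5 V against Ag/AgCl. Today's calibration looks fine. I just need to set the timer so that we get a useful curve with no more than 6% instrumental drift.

The natural first move is to let oxygen diffuse back and then read again, perhaps every 3 minutes. But that makes 960 pulses, and these coated electrodes tend to give more current the more often they have been pulsed. The response might roughly double, hiding much of the decline we intend to record.

I should work backward from our tolerance instead. The minimum interval is kT/E, where k is the percentage gain per pulse, T is the duration and E is the allowed percentage drift. With k near 0.1, I get 0.1 × 2,880 / 6 = 48 minutes. I will use 60, which suits this slow gel anyway.

Support for that scaling is thin, especially beyond one day. Beforehand, I will hold protein-free buffer at steady oxygen and temperature for 48 hours, reading three sensors every 48 minutes and three hourly. Each sensor's fitted percentage rise divided by its pulse count gives my own k. If it is larger, I will recalculate the spacing. Air-saturated readings before and after the weekend will provide a final check.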